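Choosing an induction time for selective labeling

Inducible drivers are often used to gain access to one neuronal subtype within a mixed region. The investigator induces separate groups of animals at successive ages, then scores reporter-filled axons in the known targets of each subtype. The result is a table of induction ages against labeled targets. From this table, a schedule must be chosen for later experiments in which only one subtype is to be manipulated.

The usual first move is to pick the age at which unwanted targets are blank. Yet the driver may capture neurons that the reporter consistently fails to display, and those neurons could then be manipulated unknowingly. Before adopting a schedule, test the reporter at an age when the unwanted subtype is known to recombine abundantly. Continued darkness means that its blanks cannot be interpreted. Then rerun the chosen schedule, at the same dose, with a reporter integrated elsewhere in the genome. Additional axons traceable to labeled neurons of that subtype show that the population is mixed.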